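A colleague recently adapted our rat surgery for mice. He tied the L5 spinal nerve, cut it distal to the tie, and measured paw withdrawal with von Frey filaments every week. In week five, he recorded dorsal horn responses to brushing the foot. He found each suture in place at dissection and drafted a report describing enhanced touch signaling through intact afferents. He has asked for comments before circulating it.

The attribution to intact afferents needs a direct test. In rats, cut L5 axons can leave the nerve just above the tie and grow around it, conducting from the sciatic nerve by two weeks and reaching the foot by three to four. The suture stays put throughout. That timetable cannot be assumed for mice, but neither can lasting disconnection.

The essential addition is to interrupt this route during the terminal experiment. He should record the brush responses, free the stump, divide it and every outgrowth at the original lesion, and repeat the recording. Responses that survive a verified cut can be assigned to spared fibers. A decrease is harder to interpret, because cutting can also quiet spontaneous L5 discharge and thereby change dorsal horn excitability.

I recommend five supporting steps.

1. He should measure the path to the foot and divide by 4 mm/day. A 40 mm path gives ten days, although this upper rate is borrowed from rats and is only a guide.
2. He should inject DiI into the paw immediately after transection in new animals and examine their L5 ganglia for labeled neurons in week five.
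3. He should view the ventral face of each ligature under a dissecting microscope before disturbing it. Early regrowth is almost transparent and only later turns white.
4. He should record from centrally cut L5 dorsal root filaments, 30–50 µm thick, during sciatic stimulation and skin probing, covering most of the root. Doing this last verifies the second cut, while doing it in separate mice tests for a working bypass. Conduction velocities may misidentify fibers whose myelin is changing.
5. He should keep behavioral testing at one site in L4 territory, allowing for dermatome overlap.

For now, the report should say that spared and regenerated afferents may both contribute. His thresholds cannot establish which population triggers withdrawal.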